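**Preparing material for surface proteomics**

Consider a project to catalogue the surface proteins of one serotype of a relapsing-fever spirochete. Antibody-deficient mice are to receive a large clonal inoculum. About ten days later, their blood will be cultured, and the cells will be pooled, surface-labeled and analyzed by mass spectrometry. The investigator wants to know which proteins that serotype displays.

A pooled spectrum cannot distinguish two proteins on one cell from two populations with one protein each. This matters because a clone need not stay uniform in a host lacking antibody. *Borrelia hermsii* replaces its expressed variable major protein gene by gene conversion, while the founder survives in the absence of adaptive immunity. With strain DAH in SCID mice, this design usually yields mixed cultures. With other strains, mixtures should be anticipated and checked for.

The harvest day is therefore chosen by typing. Sample the inoculum, day-3 blood and day-10 blood, each before and after outgrowth, since the variants may originate in the stock, the host or the medium. Compare expression-locus amplicons by restriction digestion and sequencing, using a mixture of known proportions to define sensitivity.

Where only the late samples are mixed, collection near day 3 is the first option to test, yield permitting. Variants at other stages suggest trying a fresh clone or briefer culture. For this project, each culture should pass typing individually before any cells are pooled or labeled.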